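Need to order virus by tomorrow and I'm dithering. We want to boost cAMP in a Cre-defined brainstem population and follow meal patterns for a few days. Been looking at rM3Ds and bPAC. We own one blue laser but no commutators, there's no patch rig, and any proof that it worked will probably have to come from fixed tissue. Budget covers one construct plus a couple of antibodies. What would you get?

I'd get Cre-dependent rM3Ds. It lets mice feed untethered for days, whereas bPAC means brainstem fibres, tangled cables and one laser to share. bPAC is only the better buy if you need control over seconds to minutes.

Order AAV-hSyn-DIO-rM3Ds-mCherry in a serotype known to work in your region, checking today that it's in stock. Start with 100 to 200 nl per side at a few times 10^12 vg/ml and allow three to four weeks. Cre-negative littermates given the same virus and drug provide controls without a second construct.

Give CNO at 1 mg/kg just before dark onset, crossed over with vehicle and with several days of washout, since Gs effects can linger. For continuous exposure, drinking water works, but dosing then follows drinking and so tracks meals.

Buy rabbit anti-phospho-CREB (Ser133) and an anti-mCherry raised in another species. I wouldn't rely on Fos alone, because in some cells, such as AgRP neurons, Gs can raise pCREB and change feeding without detectably inducing it. Perfuse 20 to 30 minutes after CNO or vehicle, fix promptly, and compare nuclear pCREB intensity in red cells. Habituate the mice to injections first, as handling raises pCREB too.

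Pilot the stain in a few mice before committing the cohort. Your brainstem cells may still induce Fos, so if you can borrow an antibody, try both markers and add a two-hour time point. If baseline pCREB is too high, try a phospho-PKA substrate antibody. And since rM3Ds has some constitutive activity, record meal patterns before any drug in both groups.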